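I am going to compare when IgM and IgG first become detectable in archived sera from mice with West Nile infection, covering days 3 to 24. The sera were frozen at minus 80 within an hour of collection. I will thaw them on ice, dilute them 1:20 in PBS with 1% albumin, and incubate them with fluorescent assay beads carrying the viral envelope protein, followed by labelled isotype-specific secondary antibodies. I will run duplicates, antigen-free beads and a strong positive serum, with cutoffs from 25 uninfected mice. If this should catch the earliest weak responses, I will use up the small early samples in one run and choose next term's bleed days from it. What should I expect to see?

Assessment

Bead fluorescence tells you how much secondary antibody has bound, which reflects mouse antibody only if that antibody can reach the antigen and remain accessible. Degradation is unlikely to matter after prompt storage at minus 80. Nonspecific binding could be appreciable at 1:20, but your antigen-free beads and uninfected mice address it. IgG could compete with IgM for antigen, though mostly later, when IgG is abundant, so that should barely shift the first IgM signal.

Your careful handling also preserves complement, however, and you mention no heat inactivation. IgM bound to an antigen-coated surface is a powerful complement activator. C1q binds, and C4 and C3 fragments can then attach covalently around the antibody, obstructing the secondary reagent. Some labs find this interference in bead assays, while others do not. Would dilution prevent this? Activation needs calcium and magnesium, and PBS with albumin contains no strong chelator. At 1:20, the serum itself still supplies roughly 0.1 millimolar calcium and some magnesium, along with 5% of its complement. Mouse complement is relatively labile, but I would not count on it being inactive here.

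Your controls could all look fine despite this. Uninfected sera and blank beads have no specific signal to lose, duplicates share the interference, and a strong positive can lose much of its signal and still pass. A weak early sample could instead drop below cutoff. IgM would normally emerge around days four to six, with IgG following within a few days, but masking could delay either apparent onset and distort the gap.

I think there is a substantial risk of falsely negative early samples, and hence bleed days chosen too late, though I cannot predict the size of the shift. Before committing them, split a few plentiful sera, including the earliest you can spare and a negative, and compare untreated aliquots with ones heated at 56 degrees for 30 minutes. If heating raises specific signal, treat every sample and cutoff control that way. Keep the scarce sera frozen until you have that answer.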